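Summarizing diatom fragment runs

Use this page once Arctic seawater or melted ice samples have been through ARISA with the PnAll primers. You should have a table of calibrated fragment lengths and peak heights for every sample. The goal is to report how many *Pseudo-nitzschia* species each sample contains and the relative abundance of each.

1. Label 190 bp as *Fragilariopsis oceanica*. The primers amplify this common polar diatom too, and a size filter lets it through.
2. Accept as *Pseudo-nitzschia* only sizes confirmed by sequencing for your region. Leave the rest unassigned, since they may represent other genera.
3. Count accepted species, and divide each one's height by their combined height. Using every peak can add false species and shrink the real proportions.
4. List *F. oceanica* and unassigned peaks separately as fractions of all signal, so readers can see what was excluded.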